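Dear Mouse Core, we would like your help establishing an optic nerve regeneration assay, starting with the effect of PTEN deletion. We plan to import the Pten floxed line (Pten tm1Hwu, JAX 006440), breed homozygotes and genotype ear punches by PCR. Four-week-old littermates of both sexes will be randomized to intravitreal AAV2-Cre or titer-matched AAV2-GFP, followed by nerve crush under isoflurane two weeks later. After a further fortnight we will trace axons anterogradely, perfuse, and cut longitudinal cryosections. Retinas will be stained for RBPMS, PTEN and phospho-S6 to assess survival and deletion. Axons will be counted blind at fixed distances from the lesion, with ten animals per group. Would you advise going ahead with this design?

Thank you for the outline. We first considered whether enough cells would lose PTEN before the injury. A typical injection of one microlitre at roughly a trillion vector genomes per millilitre delivers about a billion genomes to a retina with around 50,000 ganglion cells. Delivery is inefficient, but that leaves a wide margin, and AAV2 reaches these cells well from the vitreous. Two weeks should allow Cre expression, recombination and substantial loss of existing protein. Your PTEN and phospho-S6 staining will show if deletion falls short.

We also weighed cell death against axon growth. By two weeks after crush, only about a fifth of control ganglion cells may remain, but PTEN deletion should improve survival and allow some axons to extend from several hundred micrometres to a millimetre or more. That is measurable within the available nerve, against little growth in controls. RBPMS counts will help you judge how much of the difference reflects survival. Anterograde tracer should cover those few millimetres within the usual couple of days.

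Spared axons could imitate regeneration, but they tend to run straight and far beyond the growing front, which longitudinal sections help reveal. Injection-related inflammation can itself promote growth, but both groups receive matched injections. GFP will enter control axons, although the usual red or far-red tracers keep it out of the counting channel. Finally, the floxed allele should behave essentially normally without Cre, so homozygous breeding is appropriate, and randomizing littermates balances genetic background. Deletion confined to the injected eye over four weeks carries little of the tumour risk associated with widespread PTEN loss.

We would advise going ahead as planned. We are fairly confident that the timing and controls suit this assay, and that the risk of a misleading result from the design itself is low.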